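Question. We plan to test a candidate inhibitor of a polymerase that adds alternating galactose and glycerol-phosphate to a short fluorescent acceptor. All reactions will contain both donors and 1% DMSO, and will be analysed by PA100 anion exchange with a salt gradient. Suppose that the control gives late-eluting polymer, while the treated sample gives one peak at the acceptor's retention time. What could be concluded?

Model answer. Inhibition by the solvent is the obvious objection, but the control contains the same amount. The weakness is that a lone peak is taken to establish a lone species. When a separation responds to competing influences, unlike molecules can emerge together. A six-subunit protein, for instance, can elute from a sizing column like a four-subunit one because compactness disguises its mass.

Here added sugar can disguise added charge, so the apparent acceptor may include product. The compound suppresses long polymer, but claiming complete inhibition could exaggerate its effect.

Specifically, galactose hastens elution and glycerol-phosphate retards it, allowing chains with five or more repeats to nearly co-elute with acceptor. Separate both samples on a 25% polyacrylamide gel validated with short standards, alongside no-enzyme, no-acceptor and single-donor controls. Record fluorescence, then apply Alcian blue and silver. An acceptor-dependent ladder in the treated lane would mean that extension continues. Anion exchange should be reserved for the long polymer, or for testing each transfer with one donor.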